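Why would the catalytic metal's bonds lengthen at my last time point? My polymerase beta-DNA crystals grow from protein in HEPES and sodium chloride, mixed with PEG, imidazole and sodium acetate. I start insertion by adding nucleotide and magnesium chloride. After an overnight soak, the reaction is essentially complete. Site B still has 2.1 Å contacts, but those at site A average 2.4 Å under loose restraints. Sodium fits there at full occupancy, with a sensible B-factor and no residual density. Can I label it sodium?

Sodium is the sensible label. Once the nucleotide has been inserted, the catalytic magnesium can leave, and sodium from the mother liquor can take its place. Both ions carry 10 electrons, so the peak changes little while the contacts lengthen from about 2.1 Å to 2.3-2.5 Å.

I did read your recipe before answering, because calcium gives those same long contacts. In crystals grown with a lot of calcium, it can persist as the majority ion at site A through an overnight magnesium soak, even with plenty of product present. Such crystals call for a calcium/magnesium model before anyone settles on sodium. The only metals yours have encountered are sodium and magnesium, so that explanation does not apply.

Your refinement agrees, since a 10-electron ion accounts for the whole peak with a normal B-factor. Keep sodium at A and magnesium at B, and refine the product fraction separately as usual. In the methods, say that the assignment rests on the coordination distances, the density and the composition of the solutions.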